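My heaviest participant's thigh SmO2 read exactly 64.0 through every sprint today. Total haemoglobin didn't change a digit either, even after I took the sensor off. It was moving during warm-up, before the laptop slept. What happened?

Almost certainly the data stream froze when the laptop slept, and the software kept repeating the last value it received. Thick thigh fat can flatten SmO2, but a live signal would still flicker, and it would change or drop out when you removed the sensor.

1. Check the sensor's onboard memory, if it has any, before recording again. It may have captured the sprints independently of the laptop.
2. Find where the exported values become constant and compare that with the sleep time in the laptop's system log. A match effectively confirms the cause.
3. Restart the software, reconnect, and try the sensor on your forearm while gripping hard for 30 seconds. If it stays frozen, restart and charge the sensor, then try another receiver. Freezing there too would point to a sensor fault for the manufacturer.

If there is no onboard copy, mark everything after the freeze as missing and repeat the sprints once the participant has recovered. Check any recordings made later on that laptop as well.

Next time, plug the laptop in, disable sleep, lid-close suspension and USB or Bluetooth power saving, and enable onboard logging where available. Just before the first sprint, have the participant hold a hard quadriceps contraction for 15 to 20 seconds. A clear dip shows both that the stream is live and that you are reaching muscle.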